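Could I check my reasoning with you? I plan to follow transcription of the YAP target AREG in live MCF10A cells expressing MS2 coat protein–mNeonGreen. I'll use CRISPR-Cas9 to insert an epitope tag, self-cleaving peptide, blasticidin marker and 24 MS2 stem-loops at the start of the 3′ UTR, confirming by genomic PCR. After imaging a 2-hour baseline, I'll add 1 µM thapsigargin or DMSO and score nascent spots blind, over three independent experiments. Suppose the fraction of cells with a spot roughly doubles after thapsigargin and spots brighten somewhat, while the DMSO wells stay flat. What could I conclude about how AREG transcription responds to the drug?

The detail I notice is that your blasticidin marker sits behind a self-cleaving peptide, so it is made from the AREG transcript and brings no promoter of its own. Could the insert still distort the response? It lengthens the transcript and might alter mRNA stability or dwell time at the locus, affecting how bright a spot looks. But the native promoter and enhancers remain, and the baseline and DMSO cells carry the same cassette. To mislead you, it would have to create a thapsigargin response of its own, and I see no good reason to expect that. Scoring nascent spots also largely sidesteps changes in cytoplasmic mRNA decay.

So I'd conclude that thapsigargin increases AREG transcription in these cells. The doubled fraction means that the locus spends more time detectably active, through more frequent or longer bursts, or through previously silent cells switching on. The brighter spots suggest somewhat more nascent RNA per active site. Your single-cell traces can help separate those possibilities and show how quickly the response begins.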